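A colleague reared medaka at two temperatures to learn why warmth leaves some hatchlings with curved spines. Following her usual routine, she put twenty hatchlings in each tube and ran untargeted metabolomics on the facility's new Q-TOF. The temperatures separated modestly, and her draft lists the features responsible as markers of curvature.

These features cannot be assigned to curvature, because every warm tube averaged bent and straight fish. The extra tissue may also have been unnecessary, since a sensitive instrument can recover as many filtered features from one zebrafish larva as from ten. That varies between laboratories and needs checking in medaka, so she should first try one, two and ten hatchlings, each sample in 500 µL of 80% isopropanol. If singles retain the coverage she needs, she should score and extract fish separately, compare shapes within each temperature, and pool only for quality control.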